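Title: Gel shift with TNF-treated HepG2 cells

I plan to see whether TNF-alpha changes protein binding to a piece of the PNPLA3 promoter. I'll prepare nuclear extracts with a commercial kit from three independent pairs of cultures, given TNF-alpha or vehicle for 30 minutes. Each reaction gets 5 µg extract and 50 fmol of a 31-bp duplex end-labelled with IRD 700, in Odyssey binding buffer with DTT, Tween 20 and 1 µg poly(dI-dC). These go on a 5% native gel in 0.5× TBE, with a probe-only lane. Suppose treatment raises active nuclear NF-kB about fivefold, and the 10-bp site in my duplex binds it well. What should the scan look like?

You should see a shifted band that is faint in the vehicle lanes and roughly five times stronger in the TNF-alpha lanes, in all three pairs. Every lane should have a bright band of free probe near the bottom, and the probe-only lane should show just that. The induced complex will sit well up the gel, possibly as a doublet of p65/p50 above p50/p50. Any bands from constitutive binding proteins should look similar with and without treatment.

Thirty minutes is around the peak of NF-kB entry into the nucleus, and a 31-bp duplex gives a 10-bp site ample flanking DNA. The poly(dI-dC) soaks up nonspecific binders while leaving a good site available, and 0.5× TBE is a standard buffer for resolving this complex.

The difference could be compressed if the treated extract used up the probe. However, 5 µg of nuclear extract represents roughly a hundred thousand cells, each with perhaps tens of thousands of active dimers after stimulation. That comes to something like 5 to 10 fmol of NF-kB against 50 fmol of duplex. Most of the probe therefore stays free, and the amount shifted should rise nearly in proportion to active protein.

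Infrared detection is linear over a wide range, so the background-subtracted band intensities should give a ratio near five, with some scatter between pairs because the faint vehicle band is the harder one to measure.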